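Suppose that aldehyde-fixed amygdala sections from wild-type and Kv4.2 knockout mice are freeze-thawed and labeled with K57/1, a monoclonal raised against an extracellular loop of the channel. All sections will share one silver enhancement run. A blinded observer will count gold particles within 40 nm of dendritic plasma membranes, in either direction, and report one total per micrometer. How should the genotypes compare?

Variation between enhancement batches is no concern, since there is only one run.

The plan does involve a probe with a nominal address on one side of a membrane, and in processed tissue the label can turn up on the other. That spoils a measurement when access or scoring is confined to the predicted side. K57/1 is such a probe: despite its extracellular immunogen, it specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala, for unknown reasons. Counting only outer particles would make the wild type look much like the knockout.

Here, however, the sections are permeabilized and the counting band extends equally in both directions. A particle just inside the membrane adds exactly as much to the total as one just outside.

Expect clear membrane labeling in the wild type and only background in the knockout. The wild-type particles should lie mainly on the cytoplasmic side, where the planned count already includes them, so proceed as written.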